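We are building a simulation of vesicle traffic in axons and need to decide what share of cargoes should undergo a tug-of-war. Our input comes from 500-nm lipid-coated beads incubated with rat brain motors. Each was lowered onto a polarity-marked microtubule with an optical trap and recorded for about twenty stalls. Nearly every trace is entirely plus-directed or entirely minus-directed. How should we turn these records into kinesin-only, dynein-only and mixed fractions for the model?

First retest beads in fresh orientations: lift each clear, switch the trap off briefly so it tumbles, then retrap it and record on the same microtubule. The need follows from how stalls arise.

Only about a tenth of the surface lies within a motor's reach of the track. Engaged motors and the coverslip probably hinder rotation, so twenty stalls sample one patch twenty times. Your present fractions could therefore leave most tugs-of-war out of the model.

Suppose a mixed bead pulls plus-ward with probability p per placement, initially estimated from your one-way traces. For similar beads and independent placements, plus then minus has probability p(1−p), as does minus then plus. An entirely mixed population thus reverses on retesting with probability 2p(1−p), while single-motor beads never reverse.

Likewise, n active placements all agree with probability pⁿ + (1−p)ⁿ. Getting this below 5% takes six placements at p = 0.5. Count any bead with clear stalls each way as mixed, and assign single-motor status only after enough agreeing placements. Give the simulation those fractions.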